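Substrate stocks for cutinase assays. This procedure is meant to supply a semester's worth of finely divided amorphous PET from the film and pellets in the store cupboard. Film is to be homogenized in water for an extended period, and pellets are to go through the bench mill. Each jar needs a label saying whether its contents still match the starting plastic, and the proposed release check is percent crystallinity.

Prolonged wet homogenization turns some of the film's mobile amorphous fraction (MAF) into rigid amorphous fraction (RAF), leaving crystallinity (Xc) essentially unchanged.

1. Freeze pellets in liquid nitrogen before milling, because milling without pre-freezing also raises RAF.
2. Run heat-capacity-calibrated differential scanning calorimetry on ground and unground samples. Use the first heating, since melting erases processing history.
3. Measure the glass-transition step, ΔCp, which only MAF produces. Calculate MAF = ΔCp/(0.405 J/(g·K)), Xc = (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g) and RAF = 1 − Xc − MAF.
4. Label every jar with all three values, before and after grinding.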